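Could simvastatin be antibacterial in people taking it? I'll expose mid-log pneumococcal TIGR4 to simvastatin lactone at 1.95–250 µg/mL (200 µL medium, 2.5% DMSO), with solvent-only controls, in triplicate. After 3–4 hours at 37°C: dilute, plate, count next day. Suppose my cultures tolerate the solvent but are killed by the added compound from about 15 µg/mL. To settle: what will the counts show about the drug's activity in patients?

Broth killing assays are informative for conventional antibiotics because those drugs usually circulate in the form tested, at free concentrations in the µg/mL range. Carrying your result over to patients relies on simvastatin sharing both properties.

Chemical form is the first difficulty. The lactone is a hydrophobic prodrug, and the body converts much of it to the hydroxy acid that inhibits HMG-CoA reductase. Your threshold is about 36 µM, where a poorly soluble, lipophilic compound could kill by disturbing membranes or provoking autolysis. The charged acid need not do the same. Pneumococci do have a mevalonate pathway, but killing by the lactone would not establish that it is the target. Some lactone does circulate, so this mismatch alone would not rule out an effect.

Exposure is the decisive problem. Extensive first-pass extraction leaves peak plasma concentrations of either form at roughly a few to a few tens of ng/mL. Your 15 µg/mL is 15,000 ng/mL, around a thousand times higher. Both forms are also about 95% protein bound, which widens the gap relative to a low-protein medium. Even tenfold accumulation in the lung would fall far short, and longer exposure is very unlikely to make up the difference. Your lowest dose already exceeds typical plasma peaks by roughly a hundredfold.

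Your counts should resemble the solvent controls through 7.8 µg/mL and fall steeply from 15.6 µg/mL. That shows that the lactone kills in vitro at concentrations patients do not reach, so direct antibacterial activity at ordinary doses is very unlikely. To address patients more closely, test the lactone and hydroxy acid separately at about 1–100 ng/mL, with and without serum, keeping a high lactone dose as a positive control. Any benefit through inflammation or host defences would need a different assay.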